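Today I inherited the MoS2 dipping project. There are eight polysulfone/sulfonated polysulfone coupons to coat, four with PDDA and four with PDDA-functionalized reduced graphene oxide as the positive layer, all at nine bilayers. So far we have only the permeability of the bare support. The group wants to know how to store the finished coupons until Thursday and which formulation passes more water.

My instinct is to keep everything wet to avoid restacking, but first the coating has to stay attached. Fresh films held only by charge can come off this support in water, and then the most damaged coupon might look like the winner.

So after the final rinse I will give the test coupons 10 minutes at 60 °C, followed by storage water. I must not let them dry through, as that would close the support pores. One coupon of each formulation will stay undried so that I can compare shedding and bare spots, since the benefit has only been judged by eye.

On Thursday I will divide permeate volume by area, time and pressure. Bare support, with and without heating, will tell me how much loss belongs to the support itself. Anything extra suggests restacking. I expect the nanosheet version to lose roughly a fifth and the free polymer about twice as much.

Before ranking them, I also want steady-state polyethylene glycol rejection from both ends of the storage period.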